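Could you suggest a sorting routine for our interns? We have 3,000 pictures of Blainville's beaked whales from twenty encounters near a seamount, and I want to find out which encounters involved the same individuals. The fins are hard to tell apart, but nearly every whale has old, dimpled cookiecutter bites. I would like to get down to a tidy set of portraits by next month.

Have them save any shot with legible marks, even if it is distant, angled, or missing the fin. Those dimples may show best on a whale heading toward or away from you, so side portraits alone could leave repeat visitors unrecognized.

Rank scar pictures solely on focus (1 sharp, 4 moderate, 9 poor) plus contrast (1 ideal, 3 reasonable, 9 poor), where 7 or less is good or better. Put angle and fin visibility in separate columns, used only for fin comparisons. The gain is unmeasured, so tally which confirmed matches needed an angled frame.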